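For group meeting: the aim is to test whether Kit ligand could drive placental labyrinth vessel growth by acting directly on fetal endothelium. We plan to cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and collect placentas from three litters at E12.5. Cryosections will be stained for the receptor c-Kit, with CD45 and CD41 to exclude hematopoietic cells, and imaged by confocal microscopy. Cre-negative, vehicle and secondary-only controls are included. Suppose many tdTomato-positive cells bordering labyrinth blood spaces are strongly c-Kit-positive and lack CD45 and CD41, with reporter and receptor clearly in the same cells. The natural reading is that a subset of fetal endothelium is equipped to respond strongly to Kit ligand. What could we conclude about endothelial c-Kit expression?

The claim rests on what tdTomato identifies. It marks cells that had Cdh5-driven Cre activity around E10.5, along with their descendants, so the question is whether anything besides fetal endothelium could meet that description and carry c-Kit.

Maternal cells are excluded because Cre comes from the father. Blood progenitors arising from labelled endothelium could carry both signals, but CD45 and CD41 should identify most of them. The controls address leaky recombination and background staining. Blur between thin adjacent layers would ordinarily concern me, but the signals are stipulated to be in the same cells.

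That leaves position as the evidence that these cells are endothelial. However, the labyrinth has two sets of blood spaces: fetal capillaries lined by endothelium, and maternal sinusoids lined by trophoblast. Trophoblast belongs to the conceptus, so it inherits both Cre and the reporter. Trophoblast in contact with maternal blood can adopt endothelial features, including Cdh5 expression, and trophoblast can also express c-Kit. A labelled sinusoidal trophoblast cell could therefore border a blood space, stain strongly for c-Kit, lack CD45 and CD41, and pass every control. How much trophoblast this driver labels at this dose is unmeasured, but the alternative matters, because Kit ligand might then influence vessels indirectly through trophoblast.

As designed, the result would show c-Kit on Cdh5-lineage, apparently nonhematopoietic cells, without establishing endothelial expression. I would keep the cross and stain spare sections for c-Kit with the endothelial nuclear marker ERG and the trophoblast marker cytokeratin. Only c-Kit-positive cells that are ERG-positive, cytokeratin-negative and lining fetal capillaries should count as endothelium that might respond directly to Kit ligand.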